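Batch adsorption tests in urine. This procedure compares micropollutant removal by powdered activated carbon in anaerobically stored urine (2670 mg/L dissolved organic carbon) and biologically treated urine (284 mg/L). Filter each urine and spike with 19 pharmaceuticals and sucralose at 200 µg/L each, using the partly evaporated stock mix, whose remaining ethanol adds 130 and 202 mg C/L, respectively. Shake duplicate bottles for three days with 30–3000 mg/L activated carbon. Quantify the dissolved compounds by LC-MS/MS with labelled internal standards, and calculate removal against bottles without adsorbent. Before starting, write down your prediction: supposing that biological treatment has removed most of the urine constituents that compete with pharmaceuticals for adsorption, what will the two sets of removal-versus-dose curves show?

Activated carbon takes up dissolved organics mainly through hydrophobic and aromatic interactions in its pores. Background organics that adsorb well occupy or block those pores, increasing the dose needed to remove trace compounds.

The ethanol deserves a quick check, since at roughly 250 and 390 mg/L it far exceeds the 4 mg/L of total spiked compounds and adds about 70% to the treated urine's organic carbon. However, competition depends on affinity as well as concentration. Ethanol is small, fully miscible with water and very weakly adsorbed, and at about 0.05% by volume or less it barely changes the solvent. It should not appreciably shift either set of curves.

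The prediction is that removal will rise with dose in both urines, with the treated urine curves lying at much lower doses. The ninefold difference in native organic carbon suggests a shift of very roughly five- to tenfold, varying by compound. Strongly adsorbing pharmaceuticals will approach complete removal first, while polar compounds such as sucralose will need more carbon in both urines.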